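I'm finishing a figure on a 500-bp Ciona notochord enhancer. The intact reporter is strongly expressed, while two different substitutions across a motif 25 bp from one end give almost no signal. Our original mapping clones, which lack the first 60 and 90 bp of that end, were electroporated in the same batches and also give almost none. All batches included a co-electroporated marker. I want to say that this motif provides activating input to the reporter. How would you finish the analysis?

I would write it up with the interpretation you propose.

I hesitate over silent substitution mutants when the enhancer might still work with the site's whole neighborhood removed. That mismatch can mean that a damaged region disables the rest, or that the deletion removes an activator and a repressor together. Your mapping clones already remove the neighborhood, and they lose expression just as the substitutions do. There is no disagreement for inversions or flanking mutations to explain.

For each construct, count embryos with notochord signal out of all embryos carrying the electroporation marker. Show the batches separately, grade signal strength, and note expression in any other tissue. Place representative images, taken with identical settings, beside a map of the five constructs.

In the text, say that the results support activating input from the motif in this reporter. The shortened clones lose adjacent sequence too, so it is the substitutions that locate the effect, and having two makes an accidentally created binding site unlikely. You need no further constructs for that claim.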